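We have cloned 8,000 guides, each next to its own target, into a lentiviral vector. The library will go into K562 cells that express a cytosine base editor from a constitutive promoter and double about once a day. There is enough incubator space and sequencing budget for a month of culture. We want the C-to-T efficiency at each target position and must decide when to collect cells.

Suppose a fraction a of cells starts with active editor. These cells edit a given site at rate k, and their growth rate is lower than that of the rest by s. Their share at time t is

w(t) = a exp(−st) / [a exp(−st) + 1 − a].

If a fraction p of constructs keeps the right guide with its target, the expected edited fraction is

y(t) = p × w(t) × [1 − exp(−kt)].

With s = 0, waiting always helps. With s above zero, y rises, flattens and falls, although no edit is ever reversed. Small differences in s between cultures compound with time. Cell number appears nowhere, so coverage cannot stop either effect. In practice, the decline can begin at about three weeks. The procedure follows from this.

1. Since k and s are unknown, bracket the peak. Plan main harvests on days 10, 14 and 17, with others on days 3, 6, 21 and 27. To limit drift, use at least two independent infections at about 800 cells per construct, here 6.4 million infected cells each.
2. To limit counting noise, demand at least 100 reads per guide in each sample compared.
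3. Trace y by plotting daily mean editing at positions 4–8. Compute correlations between replicates at each position and between days.
4. Take the consecutive days near the maximum where replicates and neighboring days agree. Early samples may still be rising. Later ones belong only while editing and agreement last.
5. Because y is almost constant there, estimate it as summed edited reads / summed total reads for each guide, position and replicate. Harvests sharing a flask are not independent.
6. Before merging replicates, recheck correlation and also mean squared differences, which reveal absolute disagreement.
7. Obtain p by sequencing guides and targets together early, and report edited reads / (total reads × p).

Where feasible, transfect the editor transiently into library-carrying cells and compare editing about three days later, before selection has had long to act. The growth penalty is a plausible assumption rather than an established cause, so measure the decline in your own cultures.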